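# Timing a separate ferrocyanide bath for thick brain blocks

When staining fixed brain blocks thicker than about 1 mm for electron microscopy, give the ferrocyanide bath its own timing. In osmium-stained mouse brain at room temperature, buffered 2.5% potassium ferrocyanide removes osmium from the surface inward, and the loss grows with time. Very long exposure, around five days, can disintegrate the tissue, though that timing rests on a single case. The chemistry behind these effects is unknown.

Keeping the bath short can also fail. Ninety minutes can leave gradients in 2 mm blocks, whereas 17–22 hours at room temperature followed by more osmium can give even, high-contrast staining. Metal loss alone therefore does not show that final membrane contrast will be poor. When damage begins is not established, so do not treat 12 hours as a limit.

Square-law scaling is a good rule of thumb for the first osmium bath: t₂ ≈ t₁(x₂/x₁)², where t is time and x is penetration depth. Doubling the depth takes about four times as long. Do not automatically apply that rule to ferrocyanide.

How much osmium is lost in other organs, at other ferrocyanide concentrations or in the cold is not established.

Choose your approach by sample and purpose:

- **For 2 mm brain blocks,** follow a validated protocol in full. One workable sequence for human brain is 22 hours in 2% OsO4, four 30-minute rinses, 22 hours in 2.5% ferrocyanide and 6 hours in 2% OsO4. Use 0.15 M cacodylate at room temperature for these steps, then continue with the rest of the protocol.
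- **For mouse hemispheres or whole brains,** follow a complete protocol validated at that size. One uses long rinses and 48–72 hours of ferrocyanide at 4 °C.
- **If retaining metal matters most,** use a separate 2.5% potassium ferricyanide bath instead. It avoids the washout, but whether it gives comparable membrane contrast is not established.

If no validated protocol fits, run this check:

Fully process spare, same-sized blocks, varying only ferrocyanide time (try 1.5, 6, 12, 18 and 24 hours). Compare edge and core by electron microscopy. For weak cores, confirm osmium penetration and try longer. For pale or damaged rims, check the later osmium step and try shorter. Keep a time that suits both regions; if none does, switch protocols.

If you cannot run the check, cut your tissue to a size covered by a validated protocol and follow every step of it.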